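A high-speed pellet of bacterial envelope complexes can be full of wall-binding proteins, although the intact cells were treated with a wall-digesting enzyme. Poorly exposed wall probably escapes digestion and tethers them together. Digesting after lysis helps to release them.

A reagent aimed at the inner face of a membrane transporter can also fall short. Even in excess, it inhibits binding only partly until enough detergent opens the cell. Both treatments depend on access as well as dose.

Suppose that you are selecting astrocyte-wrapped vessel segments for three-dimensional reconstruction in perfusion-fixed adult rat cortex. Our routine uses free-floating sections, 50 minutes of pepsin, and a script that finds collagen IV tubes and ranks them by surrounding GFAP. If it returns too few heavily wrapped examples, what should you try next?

Here too the target lies behind something, and the wrapping may exclude the antibody, though this is unproven. Even healthy rats often show little collagen IV on their most GFAP-rich segments, so the script discards what you want and makes coverage look sparse. Opening the tissue with pepsin does not eliminate these gaps, so change how vessels are found.

1. Pilot an independent label, such as a cold-perfused fluorescent dextran–acrylamide cast, which works in mice but needs validating in rats.
2. Follow it through GFAP-dense stretches to confirm continuity. Tomato lectin can leave mouse vessels unmarked.
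3. Compare GFAP staining with conventionally fixed controls. Fluorescent gelatin can reduce it in mice.
4. Rerun the script on the validated channel, without patching gaps with GFAP.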